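Anything added in large excess to support an experiment may end up steering it, because its weak effects are multiplied by its concentration. Two things I've been reading suggest this.

In cryo-electron microscopy, an easily opened mutant calcium channel can look mostly open without any activator, though it stays shut in a resting membrane. The detergent around it is the probable culprit. Normal channels remain closed in the same preparation, so they give no hint of bias.

In the fungus Ilyonectria, cells stripped of their walls need concentrated sugar to stay intact during DNA delivery. Mannitol gives transformants, while the same amount of sorbitol gives next to none. That is unexplained, so I can claim only a shared pattern.

Now for my own job.

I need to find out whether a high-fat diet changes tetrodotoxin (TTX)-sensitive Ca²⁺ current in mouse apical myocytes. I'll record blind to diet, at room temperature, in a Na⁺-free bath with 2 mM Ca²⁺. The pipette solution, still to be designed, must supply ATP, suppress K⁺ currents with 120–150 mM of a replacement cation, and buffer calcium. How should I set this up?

That replacement cation is my detergent or sugar, at sixty or more times the Ca²⁺ concentration, so being nearly inert may not be enough. Habit suggests Cs⁺. But Cs⁺ is known to permeate Na⁺ channels slightly, and its efflux, being TTX-sensitive, would come through my subtraction intact. In apex it can exceed the Ca²⁺ influx. I might find no inward current on either diet, or mistake altered efflux for altered Ca²⁺ entry.

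Unlike the fungal workers, I needn't screen, because I know what property I want: impermeance. I'll use 150 mM N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl, and exclude Cs⁺, K⁺ and Na⁺ throughout. With identical solutions for both diets, I'll hold at −100 mV, step from −90 to −25 mV, subtract records in at least 10 µM TTX, and inspect each cell's curve before averaging.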